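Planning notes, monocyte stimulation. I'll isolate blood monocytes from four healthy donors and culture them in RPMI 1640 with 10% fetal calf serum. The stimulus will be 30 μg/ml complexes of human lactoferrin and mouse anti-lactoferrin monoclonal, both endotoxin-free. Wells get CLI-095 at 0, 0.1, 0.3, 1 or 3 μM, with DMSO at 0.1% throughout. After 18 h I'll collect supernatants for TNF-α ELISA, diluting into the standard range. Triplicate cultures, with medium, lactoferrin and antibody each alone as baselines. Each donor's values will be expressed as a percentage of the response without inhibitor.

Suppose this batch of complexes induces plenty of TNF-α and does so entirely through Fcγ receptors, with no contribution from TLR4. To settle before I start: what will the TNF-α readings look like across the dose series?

Let's draw two routes to TNF-α. TLR4 signals through its TIR domain and adaptors, while Fcγ receptors signal through ITAMs and Syk. CLI-095 binds a cysteine in TLR4's intracellular domain and blocks adaptor recruitment, so it has no intended target on our route.

The inhibitor was characterised on lipopolysaccharide-stimulated monocytes and macrophages. Using it relies on the cells having susceptible TLR4, tolerating the compound and keeping their other pathways working. We have essentially the same cells in ordinary serum-containing medium. Our stimulus is different, but because the drug acts inside the cell, it doesn't depend on the ligand's properties.

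Could it still harm the monocytes or suppress TNF-α generally, imitating TLR4 dependence? To mislead us, it would have to remove a substantial share of the output, say a third, at 3 μM or less. It typically blocks TLR4 at roughly tens to hundreds of nanomolar, while low micromolar concentrations generally spare viability and responses through other receptors. A small dip at the top dose is possible, but a progressive collapse is unlikely. DMSO is constant at 0.1%, so it can't create a trend.

We might also wonder about a hidden TLR4 component, since lactoferrin binds endotoxin. However, our reagents are endotoxin-free and we have stipulated that TLR4 contributes nothing, so there is no such component to remove.

We should therefore expect an essentially flat series, with TNF-α near 100% of each donor's uninhibited response at 0.1, 0.3, 1 and 3 μM, and well above the baselines. Absolute amounts may differ considerably between donors, which our normalisation handles. The plan stands, and a few lipopolysaccharide wells with and without CLI-095 would show that the inhibitor was active when the response to the complexes stayed flat.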